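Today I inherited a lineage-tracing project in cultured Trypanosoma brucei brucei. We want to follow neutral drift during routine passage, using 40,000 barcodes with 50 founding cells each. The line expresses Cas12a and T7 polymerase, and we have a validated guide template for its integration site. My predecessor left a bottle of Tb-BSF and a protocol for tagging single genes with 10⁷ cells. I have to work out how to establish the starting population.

I need two million integrants, and repeating small homemade-buffer transfections will probably fall far short. In Leishmania, Lonza's Basic Parasite Nucleofector kit multiplies the benefit of cutting by about twenty, approaching 1% efficiency. Similar rates seem attainable in trypanosomes, but I must check.

I will pilot 10⁸ cells in kit reagent and a kit cuvette, with 10 µg each of donor and crRNA template, in 120 µL on X-001. Immediate limiting dilution gives efficiency as −ln(empty fraction) divided by cells per well. At 1%, I need just two cuvettes.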